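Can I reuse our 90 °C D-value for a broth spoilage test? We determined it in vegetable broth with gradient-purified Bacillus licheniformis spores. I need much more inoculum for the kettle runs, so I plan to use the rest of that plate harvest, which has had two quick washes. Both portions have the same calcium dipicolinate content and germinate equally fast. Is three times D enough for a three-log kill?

It may well be too short. Lightly washed spores, especially plate-grown ones, tend to outlast purified spores from the same harvest in wet heat. Dipicolinate, germination and even core water can match despite that difference. Heat your twice-washed inoculum in the broth at 90 °C, plate timed samples and find where log10(N/N0) reaches −3. Add kettle heating lag and a batch margin. No established multiplier converts your old value. The evidence comes from a few strains of other Bacillus species, mostly in water, so run both portions together to check yours.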